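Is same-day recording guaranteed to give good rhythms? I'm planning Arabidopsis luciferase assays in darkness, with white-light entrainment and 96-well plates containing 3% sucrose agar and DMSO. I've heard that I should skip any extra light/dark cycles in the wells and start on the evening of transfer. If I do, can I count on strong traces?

It avoids the weakening and delay that the extra cycles add, but it won't repair a rhythm that is weak for another reason.

That is still well worth having. Although waiting sounds good for synchrony, each of one to three extra cycles leaves rhythms in darkness more damped, less precise and about an hour later. By the third, expect around one seedling in four to fail curve fitting. Whether the wells or the added age is to blame is an open question, but recording young seedlings straight away takes care of both.

When judging your traces, count the failures, because the fitted seedlings alone make a group look stronger than it is. Run FFT-NLLS, set relative amplitude error to 1 wherever fitting fails, and give the mean with and without those seedlings, plus the percentage that failed.

For your assay, entrain on growth plates in 12 h light/12 h dark, move every group on the afternoon they are six days old, and begin recording at that dusk at 21°C.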